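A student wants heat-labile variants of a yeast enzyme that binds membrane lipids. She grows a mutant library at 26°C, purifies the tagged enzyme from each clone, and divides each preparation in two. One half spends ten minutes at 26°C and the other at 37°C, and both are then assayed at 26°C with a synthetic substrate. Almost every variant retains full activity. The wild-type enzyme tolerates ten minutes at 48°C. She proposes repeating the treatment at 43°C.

Activity remaining after a fixed heat treatment generally falls as the treatment gets hotter, provided nothing in the sample responds by protecting the protein.

Question 1. When can a hotter test conceal a defective mutant?

It can do so when living cells experience the heat and compensate. Some yeast boi1 mutants stop growing at 35°C but grow at 37°C, perhaps because extra PI(4,5)P2 assists their weakened PH domain. Growth screens therefore benefit from intermediate plates.

Question 2. Could that explain her lack of hits?

No. Her cells only ever experienced 26°C, and the enzyme was purified before heating. Nothing in the tubes can mount a heat response. The ordinary reading is right: most variants withstand ten minutes at 37°C.

Question 3. What should she do next?

She should proceed at 43°C, keeping the time and buffer constant and including wild type. For each variant, she should divide heated activity by unheated activity, then retest those with ratios well below the wild-type ratio. An added 35°C treatment is unnecessary.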